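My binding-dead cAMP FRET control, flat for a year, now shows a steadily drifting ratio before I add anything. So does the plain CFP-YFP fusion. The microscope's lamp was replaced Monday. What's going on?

The new lamp is probably brighter and bleaching YFP faster than CFP, which lowers YFP/CFP in both controls. Check in this order:

1. Test for bleaching by closing the shutter for five minutes mid-run. If the drift pauses, add neutral density to cut excitation to about a quarter, image less often and bin to recover signal. Check that the attenuator and UV/heat filters went back in.
2. If drift continues in the dark and a fresh field shares the shifted ratio, suspect lamp instability. Warm it up for 30 to 60 minutes and subtract background frame by frame. If a fluorescent slide still fluctuates, have the lamp reseated and aligned.

Resume once the fusion stays flat for a full recording, and take new calibration measurements at those settings.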